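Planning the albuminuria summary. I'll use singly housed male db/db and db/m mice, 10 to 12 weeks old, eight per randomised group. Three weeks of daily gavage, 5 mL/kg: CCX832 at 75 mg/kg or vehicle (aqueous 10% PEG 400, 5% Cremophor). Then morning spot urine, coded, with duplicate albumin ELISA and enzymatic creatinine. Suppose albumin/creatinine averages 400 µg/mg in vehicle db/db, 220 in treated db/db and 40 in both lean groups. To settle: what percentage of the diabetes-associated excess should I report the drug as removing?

The denominator you want is the albuminuria attributable to diabetes under the same handling, which is vehicle db/db minus vehicle lean, or 400 − 40 = 360 µg/mg. With drug, that gap is 220 − 40 = 180 µg/mg. The question is whether anything makes these gaps misleading.

One possibility is that three weeks of PEG 400 and Cremophor affects the kidneys or hydration and shifts your baseline. The daily doses are roughly 0.55 g/kg and 0.25 g/kg, which are modest by mouth, and Cremophor is poorly absorbed. More importantly, every group receives the same vehicle and gavage, so a shared additive effect cancels. To mislead you, the vehicle would have to cause substantial injury specifically in diabetic mice, which the drug then reversed. Even an extra 40 µg/mg of that kind, fully reversed, would only move the estimate to about 44%. Nothing here suggests such an interaction, and both 40 and 400 are plausible values for these mice.

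The other possibility is that the ratio falls because creatinine excretion rises. Explaining the whole drop would require about 80% more creatinine excretion in treated db/db mice, which is implausible over three weeks, especially with the lean ratio unchanged. The ratio largely corrects for urine dilution, and the enzymatic assay avoids the chromogen interference that troubles Jaffe measurements in mice.

Report that CCX832 removed 50% of the diabetes-associated excess in urinary albumin/creatinine, calculated as (360 − 180)/360, relative to vehicle-treated controls after three weeks. The 45% you get from 180/400 is the reduction in the total ratio, which includes the normal lean background.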